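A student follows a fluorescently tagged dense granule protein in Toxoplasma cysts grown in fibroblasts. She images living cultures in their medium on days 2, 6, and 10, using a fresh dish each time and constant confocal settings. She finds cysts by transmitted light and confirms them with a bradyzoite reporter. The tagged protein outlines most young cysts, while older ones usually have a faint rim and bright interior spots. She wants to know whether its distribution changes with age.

**1. When can sample preparation create this pattern?**

It can do so when fixed cysts are stained in buffers containing detergent. Even 0.01% saponin, kept present throughout, can strip a membrane-associated protein such as GRA5 from mature cysts while largely sparing young ones. Such experiments need a single 10-minute saponin pulse followed by detergent-free buffers, with more strongly permeabilized coverslips to show young walls.

**2. Does that concern apply to her images?**

It does not. She recorded the tag's own fluorescence in living cultures, so no detergent touched the cysts and no antibody or lectin had to enter them. Neither extraction nor poor probe access can explain the difference, and she has no need for a permeabilization series.

**3. How should she analyze and report the result?**

She should compare the ages directly. For each day, she divides the number of cysts with a fluorescent rim by the number imaged, and compares background-subtracted rim and interior intensities. If the trend holds across independent cultures, she can report that the tagged protein becomes relatively more concentrated in the interior as cysts mature.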